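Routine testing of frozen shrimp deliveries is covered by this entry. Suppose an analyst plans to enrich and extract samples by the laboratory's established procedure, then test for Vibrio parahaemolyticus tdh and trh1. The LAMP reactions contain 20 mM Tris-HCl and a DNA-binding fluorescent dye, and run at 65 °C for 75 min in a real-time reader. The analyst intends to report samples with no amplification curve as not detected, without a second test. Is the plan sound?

Go ahead as planned, with the normal controls. A second test on negatives is called for when low-buffer LAMP is read with a pH indicator and the target falls short in that food, or is unvalidated and the result matters. In that format, a trh1 primer set can amplify from spiked, autoclaved shrimp yet leave xylenol orange without a clear change. These reactions are buffered and read by fluorescence, which responds to the DNA itself and requires no drop in pH.

1. Follow the established enrichment and extraction, because the assay's sensitivity depends on them.
2. Include a positive control for each gene, since each primer set must be shown to work in that run.
3. Include the usual blanks and inhibition control, so that contamination or a blocked reaction is recognised.
4. Read the curves against the standard threshold and keep finished tubes shut, as escaped product can contaminate later runs.
5. Repeat any run whose controls fail, because its results cannot be interpreted. Otherwise, report samples without a curve as not detected.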